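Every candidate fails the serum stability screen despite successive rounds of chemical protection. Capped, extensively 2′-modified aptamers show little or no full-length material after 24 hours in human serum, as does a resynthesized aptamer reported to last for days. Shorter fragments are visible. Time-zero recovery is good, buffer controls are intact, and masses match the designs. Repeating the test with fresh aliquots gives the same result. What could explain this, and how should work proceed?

Suspect the serum and the 24-hour cutoff first, and pause further redesign. The published aptamer fails too, which suggests that the screen is harsher than the one it originally passed. Fresh aliquots from the same stock would reproduce that problem.

The causes worth considering, likeliest first, are these:

1. The serum lot has high nuclease activity, through donor variation or handling. Half-lives can differ tenfold or more between human sera, so a fixed cutoff can fail even an approved drug's oligonucleotide. If the lot is clean, keep it for ranking candidates.
2. The serum or a diluent added only to serum tubes is contaminated. Microbes can grow overnight at 37 °C, and some of their nucleases readily cut 2′-modified RNA. Replace the stocks and work aseptically, since filtering leaves secreted enzymes behind.
3. The published conditions were gentler. Check the species, serum percentage and use of heat inactivation or EDTA plasma, and confirm that the resynthesized version has the same caps and conjugates.
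4. The incubation drifts. Serum becomes alkaline as it loses carbon dioxide, and small volumes evaporate. Check the final pH and volume, and use sealed tubes with about 25 mM HEPES at pH 7.4 if needed.

One experiment should separate most of these. Test the reference and one candidate in the current serum and at least two independent lots, under both the screening and published conditions. Add a clinically validated benchmark, such as the pegaptanib oligonucleotide, matched for PEG status and capping. Sample at 0, 5, 15 and 30 minutes and 1, 4, 8 and 24 hours, quench with EDTA and proteinase K/SDS, and freeze promptly. Include an unmodified oligo to confirm that each serum is active, and plate some serum before and after incubation.

Failure only in the current lot implicates that serum, while colonies or decay that accelerates after a lag suggest contamination. Survival only under the published conditions points to the protocol.

Then rescreen, including the earlier, less modified candidates, as some may already be adequate. As a working rule, advance those that match or exceed the benchmark's half-life in the harshest serum and last long enough for your application in ordinary sera. Systemic use still needs testing in vivo. If candidates consistently fall short, map the fragments by LC-MS and protect the specific cleavage sites.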